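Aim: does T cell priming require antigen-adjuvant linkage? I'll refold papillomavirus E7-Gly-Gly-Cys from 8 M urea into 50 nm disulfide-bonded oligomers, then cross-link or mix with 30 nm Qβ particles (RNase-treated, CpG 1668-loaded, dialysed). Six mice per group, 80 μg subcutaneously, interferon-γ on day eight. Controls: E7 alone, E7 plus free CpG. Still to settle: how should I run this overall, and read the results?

Priming works best when the dendritic cell presenting E7 also receives the CpG signal. Linkage ensures this, but particles of 30 and 50 nm both drain readily through lymphatics, so they can reach the same cells without being joined. The mixture may well match the conjugate.

Could the mixture work simply because the particles stick together in the tube? That would require substantial binding without cross-linker. E7 is acidic, which disfavours binding to CpG, most of the CpG is enclosed, and disulfide exchange between already oxidised particles should be slow. Mixing just before injection leaves little opportunity, so this is a fair unlinked comparison.

I'll make both formulations from the same batches, confirm coupling by reducing SDS-PAGE and size by light scattering, and match the amounts of E7, Qβ and CpG per mouse. The free CpG control gets the same CpG dose as the particles carry. All four groups will be randomised and injected at the same site in the same volume, using C57BL/6 mice so that the E7 49–57 epitope can be followed.

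On day eight, I'll restimulate splenocytes with that peptide, stain for intracellular interferon-γ in CD8 T cells, and subtract each mouse's unstimulated background. The main comparison is linked against mixed, reported with a confidence interval, since six mice per group can resolve large differences but cannot establish exact equivalence. E7 alone sets the baseline, and E7 plus free CpG shows what the packaged adjuvant adds.

The four-group experiment can go ahead as designed. If linked clearly beats mixed, linkage improves priming, and if only linked exceeds baseline, it is required under these conditions. If neither responds, the test is uninformative. If mixed clearly exceeds E7 alone and approaches linked, covalent linkage is unnecessary for this particulate antigen and adjuvant at this dose.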